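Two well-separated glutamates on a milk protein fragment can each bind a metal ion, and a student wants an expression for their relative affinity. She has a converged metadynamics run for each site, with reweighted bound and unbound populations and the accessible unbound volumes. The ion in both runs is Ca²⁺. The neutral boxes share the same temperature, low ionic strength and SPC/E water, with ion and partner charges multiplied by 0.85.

Equilibrium populations reflect the free energies of the simulated model, including its errors. Comparing Mg²⁺ with Ca²⁺ at a common factor of 0.8 can thus falsely favor magnesium by about 3 kJ/mol, because calcium is underbound. Here both runs contain calcium at 0.85, so that mismatch is absent and the usual derivation applies.

For bound and unbound populations Pb and Pu, one free ion in volume Vu gives an association constant of (Pb/Pu)Vu. Dividing by the standard volume, including activity coefficients γ, and taking the logarithm gives

ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex).

At low ionic strength, γ depends approximately on charge and ionic strength alone. Both match between sites A and B, so subtraction cancels the activity term and the standard volume:

ΔG°(A) − ΔG°(B) = −RT ln[(Pb·Vu/Pu)A / (Pb·Vu/Pu)B].

A negative value favors A. The student should use the same bound cutoff for both sites, check sensitivity to it, and report the difference with its sampling uncertainty, keeping her existing parameters.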